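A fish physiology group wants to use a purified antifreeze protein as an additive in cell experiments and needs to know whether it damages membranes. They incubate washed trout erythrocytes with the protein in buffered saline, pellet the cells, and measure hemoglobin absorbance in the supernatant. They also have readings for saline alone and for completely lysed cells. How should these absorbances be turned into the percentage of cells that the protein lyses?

The customary calculation subtracts saline, which assumes that background lysis is the same with and without protein. Yet washed cells can rupture in bare saline, and protein can stabilize them.

Let B be the background absorbance with protein present, E the extra absorbance from unprotected cells, and H the signal from real activity. Approximately,

A_saline = B + E

A_test = B + H.

Subtraction yields H − E. A result of zero thus shows only that H equals E.

Isolating H requires a measurement of B. Incubate cells alongside with an inert protein, such as bovine serum albumin (BSA), in the same saline at the same molarity. Add a mass-matched control if the molecular weights differ greatly. Then A_BSA ≈ B, and dividing by the available range gives

Percent hemolysis = 100 × (A_test − A_BSA) / (A_full − A_BSA).

This derivation assumes that both proteins protect equally, so verify a small H with a dose series and a second inert protein. No typical size is established for E. Estimate it for these trout cells as A_saline − A_BSA. If it is negligible, either baseline serves.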